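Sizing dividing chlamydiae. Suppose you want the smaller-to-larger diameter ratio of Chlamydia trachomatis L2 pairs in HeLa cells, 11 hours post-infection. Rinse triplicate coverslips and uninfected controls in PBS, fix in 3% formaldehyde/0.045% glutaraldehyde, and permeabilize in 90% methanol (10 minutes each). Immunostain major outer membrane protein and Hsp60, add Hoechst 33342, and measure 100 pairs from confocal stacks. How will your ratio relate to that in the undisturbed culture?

If the measured ratio were wrong despite consistent triplicates and clean uninfected coverslips, the cause would have to be something that acts on every infected sample alike. Fixation and permeabilization are the obvious candidates, since uninfected controls test staining specificity but say nothing about bacterial shape. Chlamydiae lack a conventional rigid sacculus, and methanol extracts lipid and water, so an evenly divided pair might conceivably collapse into something resembling a bud on a mother cell.

The order of the steps limits this. The bacteria remain inside host cells during a brief isotonic rinse, and formaldehyde with a little glutaraldehyde crosslinks them before they meet methanol. Some shrinkage is likely, but any proportional shrinkage cancels in the ratio. To turn a true ratio of 1 into 0.5, one partner would have to lose about seven-eighths of its volume relative to its attached neighbour. Even a rough 10% differential change in diameter would move a ratio of 0.5 by only about 0.05. Occasional crumpled cells are plausible, but consistent conversion into smooth, unequal lobes is unlikely.

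Optical blur is also invisible to the controls. These bacteria are around a micrometre across, and lateral resolution is roughly a quarter of a micrometre. The smallest lobes may therefore be oversized or missed, nudging the ratio towards 1. This matters for the very earliest buds, but much less for clearly resolved pairs. Stacks allow each partner to be measured at its own widest plane, with the outer membrane protein defining the outline and Hsp60 and DNA helping to confirm the cell contents.

The measured ratio should therefore be close to that of resolvable pairs in the undisturbed culture, even if absolute diameters are somewhat smaller. A ratio well below 1 can reasonably be read as real asymmetry that was present before fixation.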